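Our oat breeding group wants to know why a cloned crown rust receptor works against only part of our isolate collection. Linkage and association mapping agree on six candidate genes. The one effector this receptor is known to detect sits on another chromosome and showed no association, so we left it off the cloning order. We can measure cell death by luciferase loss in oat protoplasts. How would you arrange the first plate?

Put that effector back on the order, and test every candidate allele with receptor plus effector as well as with receptor alone. An effector shared by all isolates gives no association even when it is the trigger. Both maps could be pointing to a suppressor, which shows its activity only where death is already being provoked.

Check that the effector is intact and expressed in isolates that infect. Order candidates from infecting and blocked isolates, without signal peptides if recognition is intracellular. Verify that receptor plus effector kills, lowering receptor DNA if it kills unaided.

The plate needs receptor alone (B), receptor plus effector (D), each allele with receptor, each allele with both (S), and equivalents lacking receptor. Fix the effector dose and fill gaps with a neutral construct.

Within each preparation, (S − D)/(B − D) gives the fraction rescued. Look for reproducible rescue, even partial, by the infecting allele only, with neither allele moving the baseline. Receptor-dependent killing by only the blocked allele means direct involvement as a recognised effector. Check any hit against your collection's phenotypes.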